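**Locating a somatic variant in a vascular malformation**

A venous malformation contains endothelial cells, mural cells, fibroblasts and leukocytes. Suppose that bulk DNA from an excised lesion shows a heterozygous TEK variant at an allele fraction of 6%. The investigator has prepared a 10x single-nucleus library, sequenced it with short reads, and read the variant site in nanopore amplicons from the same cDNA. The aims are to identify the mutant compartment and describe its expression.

Assign the variant to cell types using only molecules that both platforms detected. Consensus calling corrects base errors but cannot show that a molecule came from the stated nucleus, and barcode matching alone can yield implausibly many mutants.

Build a strict set of long reads whose barcode and UMI occur together among the short reads for TEK, and a permissive set requiring only a retained barcode. For each, form quality-weighted UMI consensuses and combine them into nuclear genotypes. The mutant share should approach 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk allele fraction and n counts molecules per genotyped nucleus. Here that means 6–12%, and a severalfold excess calls for higher support thresholds.

Strict matching sacrifices real molecules, so poorly covered types stay unresolved. Permissive calls restore power for expression comparisons within established carrier types, provided effect directions agree with strict calls.

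The evidence for this approach is limited, and DNA should settle surprises. In cortical dysplasia, for example, laboratories disagree over whether microglia carry the variant. Strict calls in such a lineage warrant DNA genotyping before exclusion.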